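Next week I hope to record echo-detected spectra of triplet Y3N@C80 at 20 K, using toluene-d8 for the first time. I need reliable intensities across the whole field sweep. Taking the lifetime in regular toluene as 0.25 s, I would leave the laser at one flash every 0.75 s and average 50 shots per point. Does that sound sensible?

Reset the interval first. This triplet appears to live about a third longer in frozen toluene-d8, despite having no hydrogens. At 0.75 s, that would double the fraction surviving to the next flash to about 10%, which could distort your intensities.

On the new sample at 20 K, record the echo against delay out to about 1.7 s and take the slow decay constant as τ. Halve the flash rate until τ and the signal per shot hold steady. Then wait at least 5τ between flashes, or 1.7 s if τ were 0.34 s.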